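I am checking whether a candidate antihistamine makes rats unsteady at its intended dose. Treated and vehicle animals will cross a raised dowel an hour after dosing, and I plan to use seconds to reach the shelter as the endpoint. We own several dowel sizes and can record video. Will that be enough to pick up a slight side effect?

Timing alone may miss it, since an unsteady rat might shuffle across on its belly without losing speed. First score every attempt, blind to treatment, as a walk (paws on top, belly clear), crawl (dragging or clasping) or failure (fall, jump or rescue). Compare each rat's share of attempts walked between groups, then times and slips by style. Use several dowels, because only the middle or thinnest sizes may reveal an effect. The evidence comes from mice and is inconsistent across labs, so check whether your rats crawl as quickly as they walk on a given dowel.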